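Fifteen minutes with proteinase K improves the recovery of steroids from plasma. The enzyme probably frees hormone from proteins that are about to be precipitated and thrown away. Without digestion, some of that hormone may never reach the mass spectrometer.

In soil analysis, minerals isolated in a dense salt solution are best dried unwashed, because rinsing strips out some of the carbon being measured. Each precaution protects a target from a step intended to remove something else.

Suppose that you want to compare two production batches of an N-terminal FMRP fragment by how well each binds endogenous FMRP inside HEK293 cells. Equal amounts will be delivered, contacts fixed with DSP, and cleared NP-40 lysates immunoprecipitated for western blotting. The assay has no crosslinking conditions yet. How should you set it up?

This assay also has a waste stream, and binding itself can steer molecules into it. The complexes are our steroid or carbon, and the clearing spin is our precipitation or rinse. DSP probably joins them into insoluble networks, so a batch that binds well could score poorly. We can neither digest the complexes nor leave debris on the beads, so we control the loss through dose.

Standard treatment at 0.5–1 mM sediments most of the fragment, while 1–10 µM keeps it soluble. A short twofold series from the standard dose stops too high.

1. Prepare fresh DSP in dry DMSO. Take 10 µM as the provisional dose, and test zero and 0.5–100 µM.
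2. Treat washed cells in PBS for 30 minutes at room temperature, then quench for 15 minutes in 20 mM Tris, pH 7.5.
3. Blot equal cell equivalents of reduced pellet and supernatant for both proteins.
4. Compare batches at the highest dose that shifts neither protein toward the pellet with either batch.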